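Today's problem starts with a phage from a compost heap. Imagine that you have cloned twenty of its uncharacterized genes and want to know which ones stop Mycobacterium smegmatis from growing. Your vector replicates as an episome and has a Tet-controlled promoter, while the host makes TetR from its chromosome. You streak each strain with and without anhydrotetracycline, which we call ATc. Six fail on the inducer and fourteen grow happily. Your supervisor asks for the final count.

Tell your supervisor that it is at least six. Adding ATc does not guarantee the expression you would get with no repressor, and a protein that falls short of its inhibitory threshold looks innocent. You cannot count on extra ATc or weaker TetR expression to close that gap.

So put all twenty plasmids into cells that have no TetR. You may object that the interesting ones will give no colonies. Exactly, and that is the measurement.

Take one batch of competent cells and electroporate equal amounts of DNA. Run empty vector, a known inhibitor, and a no-DNA control. Put the same preparations into TetR cells without ATc, where normal yields tell you the DNA is good. Plate dilutions on selective agar, work out colonies per microgram, and divide by the empty vector figure for that host. Then do it again independently.

You are looking for a collapse of around a thousandfold or more. Harmless constructs can be down tenfold. Start your cutoff at a ratio of 0.01, but the evidence behind it is slim, so let your replicates guide you and redo close calls.

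Now spot tenfold dilutions of your TetR transformants on several ATc doses from 0 to 50 ng/mL to rank potency. If you use broth, sample within hours, because cells with lost or rearranged plasmids can dominate in a day.

Count a gene if either test is reproducibly positive, and flag those that induction missed. If it transforms and grows normally without TetR and also tolerates induction, write "non-inhibitory at the expression achieved." Sequence its promoter and insert from the repressor-free colonies to exclude mutations. When a negative really matters, blot tagged protein beside a known inhibitor, since protein can be scarce even when RNA is present.

Remember that an empty plate cannot tell you whether cells died or merely stopped. And if your vector carries its own repressor, or your promoter needs an activator, changing hosts this way will not do the job.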